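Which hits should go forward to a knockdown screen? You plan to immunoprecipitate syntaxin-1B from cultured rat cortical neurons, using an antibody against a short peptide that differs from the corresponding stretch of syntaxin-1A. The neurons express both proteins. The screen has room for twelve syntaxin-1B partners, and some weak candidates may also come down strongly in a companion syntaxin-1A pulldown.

Blot the syntaxin-1B eluate specifically for syntaxin-1A, beside input and equal-lysate IgG and anti-1A pulldowns. Enrichment alone cannot identify a hit's isoform. The anti-LAMP2B antibody ab18529, for instance, also precipitates LAMP2A, presumably with LAMP2A's partners attached, and your antibody may be similarly unselective.

If 1A exceeds IgG background, leave shared hits unassigned. Try repeating the pulldown in neurons lacking only 1A, checking that 1B and the candidates remain in the input. Give shared hits a place in the screen once they come down above background without 1A.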